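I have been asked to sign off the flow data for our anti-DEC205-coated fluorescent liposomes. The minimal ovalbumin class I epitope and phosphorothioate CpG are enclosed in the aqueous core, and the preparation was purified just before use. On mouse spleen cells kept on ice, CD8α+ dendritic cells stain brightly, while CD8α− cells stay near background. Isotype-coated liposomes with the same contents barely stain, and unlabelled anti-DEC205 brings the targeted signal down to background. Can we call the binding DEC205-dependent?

This peptide and adjuvant would concern me if they were coupled directly to the antibody. Exposed like that, each can bind dendritic cells independently, even on ice. The signs are staining of receptor-low cells, a positive isotype conjugate and signal that persists after receptor blockade.

Here both cargoes are inside the liposomes, where they cannot touch the cell surface during staining. The controls agree with that. The CD8α− subset is quiet, the matched isotype particles barely bind, and blocking DEC205 removes the signal. I have no reason to add peptide or oligonucleotide competitors, or to redesign the antigen.

I'll do the ordinary analysis, gating live single dendritic cells, splitting them by CD8α and subtracting each subset's background from its median fluorescence. The figure will show targeted, isotype and blocked samples together, and I'll sign off the binding as DEC205-dependent. Whether it improves uptake and T-cell priming in animals is a separate question, for which the same isotype liposomes will be the comparison.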